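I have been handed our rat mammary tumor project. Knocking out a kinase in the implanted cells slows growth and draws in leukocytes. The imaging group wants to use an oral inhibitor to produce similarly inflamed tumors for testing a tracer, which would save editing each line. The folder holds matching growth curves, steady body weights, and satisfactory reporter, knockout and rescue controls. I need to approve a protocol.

I cannot promise inflamed tumors from that folder. Oral dosing also exposes marrow and leukocytes, so equally small tumors could hold fewer immune cells. Reports of this are mixed, and I must check our rats.

I will review the compound's other activities and count CD45+ cells per milligram around day five and later. I will also compare each intervention's tumor volume ratio to control in normal rats and rats lacking T and B cells, testing the host interaction on log volumes. I will approve only if infiltration rises and immune dependence matches the knockout's.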